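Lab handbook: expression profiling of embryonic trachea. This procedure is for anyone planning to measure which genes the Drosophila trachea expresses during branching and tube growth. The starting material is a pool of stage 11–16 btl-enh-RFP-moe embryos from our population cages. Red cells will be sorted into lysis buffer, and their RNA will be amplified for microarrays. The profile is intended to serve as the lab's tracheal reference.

1. Hold back the full collection. Sorting on this reporter enriches trachealess only about twofold, and transcripts from beyond trachea and midline stay common. A midline control cannot account for them.

2. Sort a few small, independent batches, keeping an unsorted portion of each as the baseline. Set the gate with reporter-free cells, which define background fluorescence.

3. Compare the fractions by qPCR for markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Each must amplify readily before sorting, or its absence afterwards means nothing.

4. Pass the sort only if tracheal markers climb strongly and all others except midline almost disappear. Then keep the settings and control for midline signal. Any other pattern indicates a mixture, without revealing how it arose.

5. After a failure, try a more tracheal-specific label, although how much purity this buys is unknown. Tighten the gate and exclude clumps too, because changing labels may leave carryover untouched.

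6. Repeat steps 2–4 after every change, since each combination needs its own evidence. Build the reference only with one that passes.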